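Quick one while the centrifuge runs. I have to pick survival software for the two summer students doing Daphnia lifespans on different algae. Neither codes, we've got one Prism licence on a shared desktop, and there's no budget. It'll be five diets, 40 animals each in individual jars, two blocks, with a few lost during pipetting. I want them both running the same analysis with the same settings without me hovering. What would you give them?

I'd give them OASIS 2, which is free, runs in a browser and does Kaplan-Meier curves and log-rank tests without coding.

- Make one spreadsheet with a row per animal, recording diet, block, day and outcome, plus a tab tallying daily deaths and censors for pasting in.
- Censor pipetting losses on the day last seen alive.
- Fix the comparisons now, such as each diet against your standard alga with Bonferroni correction.
- Analyse each block separately and check that they agree.

Write a page of instructions with screenshots, and have both run the same dummy dataset until their numbers match. Keep Prism for final figures. If you want one model covering diet and block, use Cox regression in jamovi with its survival module, also free and menu driven.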